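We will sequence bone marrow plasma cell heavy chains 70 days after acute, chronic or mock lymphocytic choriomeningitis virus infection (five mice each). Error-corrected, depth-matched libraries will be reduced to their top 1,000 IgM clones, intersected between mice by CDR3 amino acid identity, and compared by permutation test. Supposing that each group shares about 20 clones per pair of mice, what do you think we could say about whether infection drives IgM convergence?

Twenty clones out of 1,000 is 2% overlap, and the important comparison is that your mock mice reach it too. That is a believable baseline, since inbred mice repeatedly make the same near-germline IgM junctions, including those of natural antibodies.

I first wondered whether the top 1,000 could exhaust the available clones or saturate the overlap. Marrow from the long bones should hold roughly tens of thousands of plasma cells, with a substantial IgM fraction, so your cutoff plausibly reaches down to clones of just a few cells. Noise there would lose some matches, but depth matching should make that loss similar across groups, provided each library really contains over 1,000 clones. At 2%, you also have ample room to see an increase.

The other question is whether a viral response could hide beneath that baseline. Ten extra clones common to infected mice would raise sharing from 20 to about 30, whereas one or two could easily be missed. Infection could also replace some baseline public clones with viral ones, but it would take a coincidental balance in both infected groups to leave the totals unchanged. You can check this with the same data, because replacement would make infected mice share more with each other than with mocks. Early IgM plasmablasts last days, against your 70-day wait, so the comparison speaks to the lasting marrow population.

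You could reasonably say that neither acute nor chronic infection detectably increases IgM convergence among dominant marrow plasma cell clones at day 70, and that the sharing most likely reflects an infection-independent public repertoire. Permute whole mice, since each group's ten pairs come from five animals, and report the interval on the difference. The conclusion leaves room for rare virus-specific IgM clones, an earlier transient response, or convergence in IgG.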